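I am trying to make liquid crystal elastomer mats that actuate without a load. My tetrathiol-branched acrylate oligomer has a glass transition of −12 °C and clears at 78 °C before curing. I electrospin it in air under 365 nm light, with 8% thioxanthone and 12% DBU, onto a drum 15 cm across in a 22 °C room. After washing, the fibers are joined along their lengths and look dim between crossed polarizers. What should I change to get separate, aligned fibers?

Warm the drum surface to about 50 °C with an infrared lamp, keeping the chamber near 26 °C. That is comfortably below your clearing point.

Joined fibers may tempt you to chill the drum, but both symptoms point to late gelation. Nothing except crosslinks holds this oligomer in shape. Heat probably makes acrylate ends more mobile, speeds their reaction and reduces inhibition by oxygen, and those gains can outrun the faster relaxation. Then work through these steps.

1. Set the light to 0.4 W/cm² at the drum and the surface speed near 8 m/s, which is about 1,000 rpm for your diameter.

2. Spin heated and unheated mats from one solution. This check matters because the case for heating is only qualitative, 50 °C is not an established optimum, and chilling remains untested.

3. Wash both mats in dichloromethane to remove uncured material. Judge fiber definition by electron microscopy and birefringence by polarized microscopy, since a mat can pass one and fail the other.

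4. If curing still seems slow, raise thioxanthone toward 16% and DBU toward 20% of oligomer mass.

5. Keep relying on branching for spinnability, as longer linear chains carry fewer reactive ends per gram. Hold R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5, and begin near 0.3 g/mL in chloroform. Increase both branching and concentration for shorter precursors.

6. Change precursor length to scan the theoretical crosslink density, (4 − 3R)/(2Mn + RM), where Mn is the precursor's molar mass and M is the tetrathiol's. Explore around 1 to 1.5 mmol/g first, although your window may differ. Expect much sparser networks to lose alignment and denser ones to move very little.

7. Confirm your best condition by thermal cycling without a load and by X-ray scattering. A Hermans orientation factor of roughly 0.5 or more is a reasonable goal.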